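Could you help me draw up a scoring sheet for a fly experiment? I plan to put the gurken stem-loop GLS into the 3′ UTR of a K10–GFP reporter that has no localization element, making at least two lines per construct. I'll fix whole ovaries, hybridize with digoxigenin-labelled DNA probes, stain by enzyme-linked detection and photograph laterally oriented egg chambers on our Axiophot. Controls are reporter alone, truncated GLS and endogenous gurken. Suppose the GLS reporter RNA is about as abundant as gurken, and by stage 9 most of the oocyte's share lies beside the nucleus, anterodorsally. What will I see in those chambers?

The stain records where enzyme-linked antibody has found hybridized probe, so colour builds up wherever the target is concentrated. My first question is whether diffusing precipitate and out-of-focus light could blur away the enrichment. They would have to spread the signal over much of the oocyte, which at stage 9 is many tens of micrometres across, whereas the likely blur is roughly a few micrometres. Sensitivity should also be sufficient, because this method readily shows gurken and your reporter is similarly abundant and concentrated. Just stop development before the background darkens.

Something else could also supply the signal. A probe containing K10 sequence would detect endogenous K10 RNA along the anterior margin, and one containing the GLS could detect gurken itself, mimicking success. A GFP-only probe removes both possibilities, and non-transgenic ovaries will show its background. If the GLS did nothing, you would then see mainly nurse cell staining, with little or diffuse colour in the oocyte. If it supported only anterior transport, you would see a ring, appearing from the side as a band or as staining at both anterior corners. Both are easy to distinguish from a single dorsal cap.

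You should therefore see a dark cap or crescent against the oocyte nucleus at the anterodorsal corner, much like endogenous gurken, with paler ooplasm and possibly some nurse cell staining. Reporter alone should lack the cap, as should truncated GLS if the truncation removes essential structure. On the sheet, record construct, line, probe, development time, stage, orientation and whether the nucleus is visible, using its position to define dorsal. Score the oocyte pattern as anterodorsal cap, cap plus anterior ring, ring only, diffuse, other or undetectable, and note nurse cell intensity separately. Report the fraction of scorable stage 9 chambers in each class for each line.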